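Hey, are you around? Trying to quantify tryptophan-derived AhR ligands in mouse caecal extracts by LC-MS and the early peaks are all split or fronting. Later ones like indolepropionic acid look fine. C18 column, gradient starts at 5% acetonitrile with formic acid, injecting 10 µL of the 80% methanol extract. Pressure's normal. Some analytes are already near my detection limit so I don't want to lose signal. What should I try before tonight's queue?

Your injection solvent is almost certainly too strong, so the 80% methanol carries early analytes down the column before they can focus. Dilute an aliquot fourfold with 0.1% aqueous formic acid, spin it and inject 40 µL, if your loop allows. That loads the same amount in 20% methanol, and sharper peaks should improve detection.

Otherwise, evaporate under nitrogen and reconstitute in the same or a smaller volume of 10% methanol. Add internal standards first, protect from light and check recovery, since indole can evaporate and hydrophobic ligands may not redissolve.

Before queuing, compare your new preparation with 2 µL of the original extract. Better shape in both confirms the cause. If both still split, replace the guard and check the fittings.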